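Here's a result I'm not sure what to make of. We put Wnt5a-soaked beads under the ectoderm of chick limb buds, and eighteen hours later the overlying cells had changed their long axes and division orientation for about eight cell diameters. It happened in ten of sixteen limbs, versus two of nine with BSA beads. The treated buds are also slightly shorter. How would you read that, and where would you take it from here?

I'd read it as a promising hint that Wnt5a reorients these cells, which fits its known role in limb elongation. It isn't established yet, though: ten of sixteen versus two of nine gives a two-sided Fisher's p of about 0.1. It also doesn't show that Wnt5a supplies direction. A local excess could disrupt existing polarity, or cells could be following tissue distortion from the bead or altered growth. Any of these could shorten the bud.

Start with the images you have. Measure angles blind, relative to both the bead and the proximodistal axis, bin by distance, and treat each embryo as one replicate. Radial alignment would suggest a directional cue, scattered angles disruption, and circumferential alignment stretching around the bead. Score ectoderm and mesenchyme separately, and see whether the two BSA positives had particularly superficial beads.

The best next experiment is to move the source. Place beads anteriorly, posteriorly or proximally, so they compete with the endogenous distal signal. If orientation follows the Wnt5a bead but not the control, you have a good case for instruction. Add a Golgi stain such as GM130 in the mesenchyme, since a long axis can't distinguish towards from away. Aim for about 25 embryos per group for the main comparison, matching stage, bead size, depth and carrier buffer, including any detergent.

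I'd also fix some at four to six hours, because reorientation before the bud changes shape argues against a secondary effect. Compare length with the contralateral bud, and stain for phospho-histone H3 and cleaved caspase-3 to check whether shortening just reflects fewer cells. Use fresh protein aliquots, as Wnts lose activity readily, and switch to Wnt5a-expressing cell pellets if beads stay inconsistent.

If the effect holds, test whether it needs Ror2 or Vangl2. Mosaic Ror2 knockdown could also help show whether cells eight diameters away sense the ligand themselves or follow their neighbours.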